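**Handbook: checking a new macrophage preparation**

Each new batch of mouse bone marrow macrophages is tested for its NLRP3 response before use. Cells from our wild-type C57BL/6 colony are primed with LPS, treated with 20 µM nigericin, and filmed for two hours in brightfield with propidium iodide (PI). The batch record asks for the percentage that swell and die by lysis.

Nigericin can mislead shape scoring when macrophages lack functional gasdermin D. Those cells may swell despite active apoptotic caspases, probably for osmotic reasons, and are better assessed with 5 mM ATP and the timing of caspase-3/7 signal relative to PI entry. These batches are wild-type, so swelling and lysis are the expected signs of pyroptosis. Use nigericin as usual.

1. Prime with 100 ng/mL LPS for three hours, so that the cells can respond.
2. Include 0.1 µg/mL PI and photograph a baseline, to identify cells that are already dead.
3. Add nigericin and image every few minutes, keeping a vehicle well to reveal background death.
4. Count swollen, PI-positive cells as lytic, because dye entry confirms that the membrane is breached.
5. Divide by the count in a detergent-permeabilized well of equal density, which represents complete lysis, and multiply by 100.

Experience with these triggers varies among laboratories, so confirm when setting up the assay that an NLRP3 inhibitor suppresses the response.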